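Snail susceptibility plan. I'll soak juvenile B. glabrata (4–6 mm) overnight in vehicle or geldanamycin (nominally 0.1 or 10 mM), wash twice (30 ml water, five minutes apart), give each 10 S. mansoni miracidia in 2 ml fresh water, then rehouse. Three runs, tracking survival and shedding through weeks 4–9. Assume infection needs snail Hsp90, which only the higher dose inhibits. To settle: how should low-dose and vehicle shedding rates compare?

The thing I'd check is whether drug travelling with the snails could act on the parasite, which has its own Hsp90. That could reduce shedding even at a dose that leaves the host unaffected.

Liquid on the shell is easy to dismiss. If roughly 20 µl accompanies each transfer, two 30 ml washes and the move into 2 ml dilute it by many orders of magnitude, taking 0.1 mM to well below nanomolar. Drug held in tissue matters more, because geldanamycin is lipophilic and brief washes won't remove it all. As a rough estimate, 20 µl of tissue at the full bath concentration would give 1 µM if it emptied completely into the exposure well, and the young sporocysts will be sitting in that tissue anyway.

However, your premise limits that exposure. If an overnight soak at 0.1 mM doesn't inhibit snail Hsp90, the free concentration in tissue must be low, presumably far below the nominal figure given the drug's poor solubility. It will only fall after washing and rehousing. The binding pocket is well conserved, so the parasite would need to be considerably more sensitive than its host, and nothing here suggests that it is. Shedding is also a forgiving endpoint, since just one of the ten miracidia needs to establish. A modest loss of parasites would barely change the proportion of positive snails.

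On your assumption, I'd expect low-dose and vehicle snails to shed at about the same rate, with similar onset and cumulative prevalence among survivors over weeks 4 to 9. Carryover is unlikely to separate those two groups. It would deserve more attention if you attributed protection at the high dose specifically to the host, but your low-dose comparison stands as planned.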